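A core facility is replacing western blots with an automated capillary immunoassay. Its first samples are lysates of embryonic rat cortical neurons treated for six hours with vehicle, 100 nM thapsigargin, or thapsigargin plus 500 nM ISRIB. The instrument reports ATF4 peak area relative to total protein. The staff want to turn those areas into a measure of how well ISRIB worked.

Peak area tracks ATF4 abundance, so it measures drug activity only if ATF4 falls as translation recovers. That holds in HEK293 cells. In these neurons, however, ISRIB can partly restore translation while leaving ATF4 nearly intact, whatever instrument reads it. Translation therefore needs its own measurement.

Label sister cultures with homopropargylglycine and quantify neuronal incorporation. For each output, calculate (stressed − drug-treated)/(stressed − vehicle). Translation recovering without ATF4 falling indicates active ISRIB. Because laboratories report mixed results, check your cultures alongside a PERK inhibitor, which should shrink the peak.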